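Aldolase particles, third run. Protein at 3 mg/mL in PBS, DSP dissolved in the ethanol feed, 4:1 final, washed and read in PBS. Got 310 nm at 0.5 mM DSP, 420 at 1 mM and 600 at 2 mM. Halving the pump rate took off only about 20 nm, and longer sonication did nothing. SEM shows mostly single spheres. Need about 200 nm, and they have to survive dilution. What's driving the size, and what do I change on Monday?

The DSP is most likely driving the size. Because it arrives with the ethanol, it crosslinks the protein while particles are still forming, probably making otherwise reversible encounters permanent. Size follows dose, barely responds to pump rate, and SEM shows single spheres, so sonication has little to break up. Your numbers extrapolate to a little over 200 nm without DSP, which is encouraging, though only a rough guide.

On Monday, form the particles first and crosslink afterwards. Desolvate with plain ethanol at 4:1, stir for 10 to 15 minutes, and size an aliquot in the same solvent mixture, using its viscosity and refractive index. Don't dilute this one into PBS, as it may dissolve. Pellet a portion at 15,000 g for 15 minutes and sonicate into PBS at about 3 mg/mL. Add DTSSP, the water-soluble form of DSP, to 5 mM and stir for one hour at 4 °C. Quench with 30 mM Tris at pH 7.4 for 15 minutes, pellet at 20,000 g for 30 minutes at 4 °C, and sonicate into PBS. Measure protein recovery, since unfixed aldolase cores may redissolve.

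In case they do, split the rest while still in ethanol and add DSP from a fresh stock in dry DMSO at the same three doses, matching the final concentrations you used before. Leave one portion without DSP, and run your old 0.5 mM method alongside. Allow two hours at room temperature, quench with 20 to 50 mM Tris at pH 7.5 for 15 minutes, and wash.

To test survival, dilute each tenfold into PBS and follow size and count rate immediately, at one hour and overnight. Counts falling beyond the dilution factor indicate dissolution, so compare with the DSP-free portion. Take the lowest dose that holds, and extend the reaction time before raising it. Keep DTT and TCEP out of everything, including the aldolase stock, because they cleave both crosslinkers.

If the particles are already too large before crosslinking, salt is the next suspect. PBS screens charge repulsion, and phosphate can precipitate in 80% ethanol, which a protein-free blank will reveal. Exchange into 5 to 10 mM HEPES at about pH 7.2, then try 1 to 1.5 mg/mL protein. If they only grow during washing, spin more gently or dialyse. Should neither crosslinker hold them, glutaraldehyde added after desolvation is the fallback, provided you don't need reductive release.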